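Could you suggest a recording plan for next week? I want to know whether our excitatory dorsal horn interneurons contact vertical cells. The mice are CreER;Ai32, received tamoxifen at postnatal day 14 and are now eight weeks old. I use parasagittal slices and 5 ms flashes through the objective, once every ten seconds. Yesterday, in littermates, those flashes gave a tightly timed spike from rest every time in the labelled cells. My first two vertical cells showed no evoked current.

Go ahead with your present settings. Negative recordings become misleading when tamoxifen was given so recently that the opsin cannot yet bring cells to threshold, or when flashes arrive faster than the cells can follow. Your mice are six weeks past induction, and their littermates' interneurons fire dependably under your mapping stimulus. There is no reason to postpone.

1. Hold each vertical cell near −70 mV and monitor access resistance.
2. Collect ten sweeps with your 5 ms flash at 0.1 Hz.
3. Measure the size and onset of any evoked current, treating an early, consistent onset as evidence for a direct contact.
4. Seek confirmation of those contacts with tetrodotoxin and 4-aminopyridine.
5. Sample across several mice and report how many cells responded out of the total.

Keep the first two cells in that total as valid negatives, provided the recordings were healthy. They had no detectable input in those slices. Two cells say little about the whole population, so simply continue sampling.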